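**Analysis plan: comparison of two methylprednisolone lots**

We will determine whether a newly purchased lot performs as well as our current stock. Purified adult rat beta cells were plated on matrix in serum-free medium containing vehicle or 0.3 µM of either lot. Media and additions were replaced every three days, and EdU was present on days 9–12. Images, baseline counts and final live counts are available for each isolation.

A weak result could be wrongly blamed on a lot if the cells had first waited about six days untreated, because surviving cells can lose their glucocorticoid response. Here exposure began at plating and continued throughout, so the standard comparison is valid and needs no additional start dates.

We will calculate EdU-positive fractions and normalize live counts to baseline and to vehicle. Lots will be compared within each isolation, and paired differences reported with confidence intervals. A clear shortfall with the new lot will be read as lower activity in this assay.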